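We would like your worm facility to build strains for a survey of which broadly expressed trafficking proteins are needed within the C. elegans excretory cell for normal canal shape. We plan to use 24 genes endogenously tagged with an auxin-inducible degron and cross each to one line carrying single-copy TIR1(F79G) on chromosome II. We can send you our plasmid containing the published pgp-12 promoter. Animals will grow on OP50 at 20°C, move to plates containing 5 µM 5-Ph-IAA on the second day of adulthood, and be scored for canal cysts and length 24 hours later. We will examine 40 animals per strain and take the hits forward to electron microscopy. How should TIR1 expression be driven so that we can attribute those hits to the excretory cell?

Is the pgp-12 promoter the natural choice? Yes, because it drives excretory cell expression in larvae and adults. Although the tagged proteins are widespread, induced degradation requires TIR1, so its distribution determines where they are lost.

Could the defects arise during development instead? I think that unlikely. The F79G variant has little ligand-independent activity, and ligand arrives only in adulthood. A tag might itself impair a protein, but that defect would also appear without ligand.

Will one copy supply enough TIR1 for such a long cell? Depletion reflects degradation competing with fresh synthesis, so an abundant target could outrun the ligase, particularly if promoter activity falls with age. However, TIR1 acts catalytically, and degradation usually takes far less than 24 hours. Incomplete depletion would chiefly cost you hits, as could slow turnover of an established canal, without misattributing those you find.

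Would stronger expression be safer, then? I doubt it. TIR1 depends on shared endogenous SCF components, so the benefit should plateau, while an array adds mosaicism and more opportunity for expression elsewhere.

What could actually put a hit in the wrong cell? The same catalytic efficiency means that TIR1 too scarce to see could still deplete a target. Neighbouring enhancers or the 3′ UTR might permit trace expression in the intestine or hypodermis, where disrupted trafficking could alter fluid balance and swell the canal secondarily. Nothing stated shows such leakage, but all 24 strains would share it, and electron microscopy would not reveal its origin. I would therefore judge specificity by where degradation occurs.

So what would I build? I would use your pgp-12 promoter to drive single-copy TIR1(F79G) on chromosome II, with a tbb-2 3′ UTR. I am fairly confident that this will give selective depletion, although negative results will not prove that a protein is dispensable. Before making the 24 crosses, I would test the driver against a ubiquitous fluorescent degron reporter under your exact adult treatment, requiring loss in the excretory cell and retention elsewhere. In the survey, I would score each strain against age-matched, vehicle-treated siblings.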